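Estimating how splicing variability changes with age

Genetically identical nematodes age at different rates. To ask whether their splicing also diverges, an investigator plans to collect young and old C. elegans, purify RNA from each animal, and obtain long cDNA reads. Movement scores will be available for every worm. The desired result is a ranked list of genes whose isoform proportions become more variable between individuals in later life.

The ranking depends first on how the worms are opened. Broken RNA gives oligo(dT)-primed reads that miss upstream exons, and unequal breakage can masquerade as individual variation. The customary warm detergent and proteinase K incubation can cause substantial breakage with no loss of yield, even when followed by shearing and purification. Omit it. Direct bead milling recovers a similar quantity of essentially intact RNA.

As a starting procedure, transfer each washed animal into 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm RNase-free steel bead. Mill at once, unheated, for 2 minutes at 20–30 Hz in each rack orientation. Clear for 3 minutes at full speed, combine the supernatant with an equal volume of 70% ethanol, and purify by RNeasy with minimal elution volume.

Support for integrity comes from pools and may not extend to every age. Pilot both ages on triplicate pools of roughly 30, seeking an RNA Quality Number of 8 or higher. Include a control pool during collection, and examine individual cDNA sizes and gene-body coverage before ranking genes by variance.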